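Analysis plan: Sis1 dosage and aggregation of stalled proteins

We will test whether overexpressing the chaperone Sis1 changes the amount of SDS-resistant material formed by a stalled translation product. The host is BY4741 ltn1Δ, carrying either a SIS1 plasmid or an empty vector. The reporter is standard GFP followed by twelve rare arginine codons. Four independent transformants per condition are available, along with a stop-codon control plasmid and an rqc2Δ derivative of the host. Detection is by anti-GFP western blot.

Reporter choice. Special reporters are needed when Ltn1 is active, because it ubiquitylates stalled chains on lysines and sends them for degradation. Removing lysines then permits alanine-threonine (CAT) tailing, but lysine-free GFP accumulates poorly and may reveal no aggregates. That situation calls for a tolerant carrier, such as lysine-free Protein A ZZ on a ribozyme-cleaved mRNA. Our host lacks LTN1, so ordinary GFP chains already persist and receive tails. We will use the existing reporter.

Procedure.

1. Grow all transformants in the same selective medium and harvest at matched mid-log density. Include the stop control and the rqc2Δ derivative.
2. Lyse cells cold with protease inhibitors. Clear at about 1,000 g for five minutes, avoiding a 16,000 g spin that would remove aggregates.
3. Boil equal amounts of protein in SDS sample buffer. Run both conditions on each gel and transfer it whole, including the stack.
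4. Stain for total protein, probe for GFP and collect unsaturated exposures. Confirm Sis1 overexpression on a parallel blot.
5. Define three regions before comparing conditions: the monomer, the tailed smear immediately above it, and the much slower aggregate smear.
6. Require a clear aggregate signal in the empty-vector samples. Both smears should be missing from the rqc2Δ and stop-control lanes. If the baseline signal is absent, troubleshoot extraction and transfer before proceeding.
7. Subtract background and normalise each region to total protein. Also express aggregate signal as a share of all GFP signal in the lane.

Interpretation. Each transformant counts as one replicate, and we will show every value. Less aggregate with maintained tailing and total reporter will support an effect on aggregation. A fall in all regions will instead point towards altered expression or turnover. Because large species transfer unevenly, we will treat the comparison as semiquantitative.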